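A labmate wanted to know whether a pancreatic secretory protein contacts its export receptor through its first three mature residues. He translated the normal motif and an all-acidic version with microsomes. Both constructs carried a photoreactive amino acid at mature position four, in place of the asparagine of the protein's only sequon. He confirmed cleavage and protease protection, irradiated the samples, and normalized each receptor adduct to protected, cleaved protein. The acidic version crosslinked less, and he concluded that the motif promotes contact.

Adducts like these form when the activated probe lies close enough to the receptor to react with it, so their yield reports proximity, provided the constructs are otherwise comparable.

That condition can fail when acidic residues are placed between a cleavage site and a nearby intact sequon. The mutant may be cleaved but miss its glycan, running 2–3 kDa below a wild type that is glycosylated despite binding the receptor. This varies among mutants and between labs, so constructs that retain the acceptor should be checked with glutamine standards and Endo H.

His constructs do not retain it. The probe replaces the asparagine in both, which means neither can be N-glycosylated and the motifs are already being compared in the same glycan-free background. A glycosidase digest could reveal no difference between them.

His normalization is appropriate, and he has dealt with import and cleavage. He should complete his usual replicates and no-light controls, then report that the acidic substitution reduces receptor crosslinking in these probe-bearing proteins.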